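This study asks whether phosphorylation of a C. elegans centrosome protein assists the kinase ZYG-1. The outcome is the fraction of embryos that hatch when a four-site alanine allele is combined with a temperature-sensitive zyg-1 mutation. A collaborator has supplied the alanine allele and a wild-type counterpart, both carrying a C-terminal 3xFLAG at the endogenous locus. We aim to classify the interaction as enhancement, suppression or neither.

The primary analysis will use a newly built allele containing the four substitutions and nothing else. Crossing the supplied lines would be faster, but a tag can change the direction of an interaction. In yeast, net1-6cdk relieves mitotic exit network defects, whereas its TEV-9Myc version reportedly deepens them. Our FLAG-tagged wild type offers no protection against this, because FLAG might alter the protein only once the phosphosites are gone.

1. We will copy the substituted region, without FLAG, into a repair template and edit the native gene in our own wild type, leaving no marker or scar.
2. We will sequence the complete gene. Crosses will begin only after all four changes and the natural stop codon are confirmed, since repair may incorporate just some sites.
3. We will cross to the zyg-1 mutant at a permissive temperature, track the allele by sequencing, and recover several independent double-mutant lines with single-mutant siblings. The zyg-1 siblings must remain temperature-sensitive.
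4. We will score hatching at temperatures below and above the zyg-1 limit, leaving room to see either harm or rescue. A known enhancer will serve as an assay control.
5. At each temperature, we will subtract the hatching fraction of zyg-1 siblings from that of the doubles, treating mothers as replicates. A clear increase indicates suppression. A decrease beyond that expected from the alanine allele alone indicates enhancement.
6. We will check that phosphorylation is lost and film early divisions, because hatching does not measure centrosome duplication.

The yeast evidence involves a single allele and partly unpublished work, so FLAG may well be harmless. To find out, we will compare both tagged lines with both untagged counterparts in the zyg-1 background. The supplied lines remain useful for blots. Suppression alone will not be taken as proof that phosphorylation opposes ZYG-1, as the alanines could have other consequences.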